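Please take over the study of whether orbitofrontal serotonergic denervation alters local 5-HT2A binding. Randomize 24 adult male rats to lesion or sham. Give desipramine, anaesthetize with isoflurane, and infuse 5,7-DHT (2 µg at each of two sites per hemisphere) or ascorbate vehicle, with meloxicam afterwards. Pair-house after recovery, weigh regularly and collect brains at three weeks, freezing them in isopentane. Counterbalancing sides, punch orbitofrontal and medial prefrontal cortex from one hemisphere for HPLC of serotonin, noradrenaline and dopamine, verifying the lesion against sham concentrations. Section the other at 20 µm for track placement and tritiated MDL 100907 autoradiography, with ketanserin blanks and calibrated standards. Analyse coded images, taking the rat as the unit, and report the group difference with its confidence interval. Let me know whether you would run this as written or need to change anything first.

The autoradiograph will record tritium retained in the section, so I first want to know what besides 5-HT2A binding could differ between groups. MDL 100907 is highly selective at the usual low concentrations. Ketanserin also binds adrenergic, histamine and vesicular transporter sites, but these only distort the subtraction if the radioligand occupies them appreciably. Cortical 5-HT2A receptors lie mainly on resident neurons, so destroying serotonin terminals should not itself remove the target.

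Could depletion mimic upregulation simply by removing competing serotonin? That would concern me more with an agonist tracer in a living animal. This antagonist is relatively insensitive to endogenous transmitter, which also washes out during routine section preincubation. Tritium is sensitive to tissue composition, so scarring could alter the signal near an injection. However, shams receive matching tracks and ascorbate, and the sections will show where focal damage lies.

Next I consider whether an unchanged signal could merely reflect a failed lesion. HPLC answers that directly, and three weeks allows degeneration and receptor adaptation without much likelihood of complete reinnervation. The chemistry comes from the opposite hemisphere, but both sides are infused, sides are counterbalanced, and placement is checked in the imaged tissue. That seems a reasonable basis for a group comparison.

The toxin can also damage catecholamine fibres. Desipramine protects noradrenergic terminals, and although it does not protect dopaminergic ones equally, both transmitters are measured. The medial prefrontal punch will reveal spread. Desipramine, isoflurane and meloxicam are given to both groups weeks before collection, so they are unlikely to create a difference.

I would run this as written. I am fairly confident that the design addresses the main risks of a false or concealed effect. The result will describe local 5-HT2A antagonist binding three weeks after denervation, and if the difference is near zero despite verified depletion, the confidence interval will show how large a change remains plausible.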